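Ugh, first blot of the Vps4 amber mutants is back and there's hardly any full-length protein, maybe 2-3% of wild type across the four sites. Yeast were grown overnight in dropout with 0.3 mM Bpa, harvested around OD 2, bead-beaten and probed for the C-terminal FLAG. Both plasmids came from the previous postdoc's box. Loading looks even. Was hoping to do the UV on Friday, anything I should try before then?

Try more Bpa and an earlier harvest first. A yield of 2 to 3% is low but may be usable, and four similarly weak sites suggest a shared cause.

1. Dilute a preculture to OD 0.2 in medium selecting for both plasmids, with 0, 0.3, 1 and 2 mM Bpa, and harvest near OD 1. Use fresh stock dissolved in NaOH and correct the medium's pH.
2. Blot beside diluted wild type. A band that rises with Bpa means incorporation works, while an unchanged band suggests background readthrough.
3. Send both inherited plasmids for whole-plasmid sequencing now, checking the synthetase and tRNA. If Bpa makes no difference, retransform with a verified synthetase plasmid. If yield stays poor and the backbone is pESC-LEU, try deleting the leucine tRNA gene upstream of LEU2, which can impair Bpa incorporation.

Go ahead on Friday if the band depends on Bpa. If it stays faint, use five times more cells and enrich by FLAG immunoprecipitation, keeping a no-UV control.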